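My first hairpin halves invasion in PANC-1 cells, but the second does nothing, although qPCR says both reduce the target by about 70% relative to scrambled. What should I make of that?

My best bet is that the first hairpin reduces invasion through an off-target effect. With equal knockdown and different phenotypes, you can't yet credit your gene.

- Seed-mediated repression of other genes is likeliest, and scrambled doesn't control for it. It may simply slow growth or kill cells, so count cells plated in parallel for the duration of the invasion assay.
- Protein depletion may differ despite matching qPCR results. Blot both lines at the time you assay invasion, and replace the second hairpin if it leaves more protein.
- The hairpins may hit different isoforms. Map both, and your amplicon, against the transcripts, then check with isoform-specific primers if they differ.
- There may be little target to lose, since relative qPCR sets scrambled to one however faint it is. If its raw Ct is in the mid-thirties, check public PANC-1 RNA-seq, and switch to an expressing line if both suggest the gene is barely there.

Do the Ct check, mapping, blot and counts first, since they take only days. The decisive test is rescue with a hairpin-resistant cDNA at near-endogenous levels, alongside empty vector. Restored invasion supports an on-target effect, while failure despite good expression points to an off-target.

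If rescue is impractical, use CRISPRi or knockout with two or three guides. Use freshly transduced pools, because PANC-1 clones vary, and run three independent experiments. Should near-complete loss leave invasion intact, drop the first hairpin. The second one's negative result only suggests that 70% knockdown isn't enough, so it doesn't rule the gene out.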